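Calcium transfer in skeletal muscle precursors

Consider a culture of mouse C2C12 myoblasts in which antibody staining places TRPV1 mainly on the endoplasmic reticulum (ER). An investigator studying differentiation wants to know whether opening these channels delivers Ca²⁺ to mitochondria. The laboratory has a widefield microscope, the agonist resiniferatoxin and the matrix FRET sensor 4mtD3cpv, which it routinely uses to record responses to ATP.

Use mito-R-GECO1 for this measurement. ATP releases Ca²⁺ in a burst, whereas a slow leak competes with SERCA reuptake and may barely lift the matrix above its resting 0.1 µM. The familiar 4mtD3cpv (Kd about 0.6 µM) can therefore miss a rise that mito-R-GECO1 (reported Kd about 0.14 µM) detects.

Transfect 48 hours ahead. Image through RFP filters every 5 seconds at room temperature, in Ca²⁺-free buffer containing 1 mM EGTA. After a baseline, apply resiniferatoxin for several minutes, titrating up to 10 µM because nanomolar doses may be insufficient. Avoid preincubation, since the early rise can become a fall by 30 minutes. Finish with 1 µM ionomycin to verify the sensor and remaining stores.

For each cell, calculate (F − F₀)/F₀, where F is fluorescence and F₀ its baseline, both background-subtracted. Compare with time-matched vehicle and report the fraction responding. Monitor matrix pH in parallel, because alkalinization also brightens this probe.

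Evidence for this sensor preference is narrow, so test both probes in your myoblasts and confirm release with an ER sensor.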